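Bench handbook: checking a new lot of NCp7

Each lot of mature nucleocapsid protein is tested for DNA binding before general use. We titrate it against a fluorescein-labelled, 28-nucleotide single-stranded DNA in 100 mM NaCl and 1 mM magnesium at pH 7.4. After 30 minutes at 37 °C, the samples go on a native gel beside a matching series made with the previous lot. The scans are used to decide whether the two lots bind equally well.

1. Check the substrate, because it determines where bound DNA runs. On dilute single-stranded circles thousands of nucleotides long, near-saturating NCp7 with magnesium shrinks the coil enough to send it ahead of free DNA. A 28-mer has no large coil to shrink. Added mass and neutralized charge will slow it, so use ordinary retardation scoring.

2. Locate the free probe in the protein-free lane. This fixes the reference position and reveals impurities that could be mistaken for complexes.

3. Subtract background and measure the free and retarded signal in each lane. Calculate fraction bound as retarded signal divided by total lane signal, which corrects for uneven loading.

4. Record well signal separately, since it may represent aggregates.

5. Plot fraction bound against protein concentration and read the midpoint for each lot. Treat this as an apparent value, because complexes can dissociate during the run.

6. Repeat the titrations to establish their scatter. Accept the new lot if its midpoint and plateau agree with those of the old lot within that scatter.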